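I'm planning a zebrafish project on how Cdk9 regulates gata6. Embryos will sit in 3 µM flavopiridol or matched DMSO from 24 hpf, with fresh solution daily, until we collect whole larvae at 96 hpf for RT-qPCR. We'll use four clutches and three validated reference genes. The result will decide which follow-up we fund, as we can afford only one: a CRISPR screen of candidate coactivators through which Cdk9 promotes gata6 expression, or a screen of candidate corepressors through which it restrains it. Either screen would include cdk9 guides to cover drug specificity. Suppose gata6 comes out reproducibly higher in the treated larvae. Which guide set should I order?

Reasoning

The straightforward reading is that inhibiting Cdk9 raises gata6, so Cdk9 restrains the gene and the corepressor set follows. Four clutches make chance unlikely. Flavopiridol also inhibits other kinases, which the cdk9 guides would address, but only after the money had been committed to one direction.

Could gata6 rise even if Cdk9 promotes its transcription? Cdk9 releases paused polymerase at most protein-coding genes, including the reference genes. Under broad inhibition, a transcript that falls less than the references appears to increase, however well they agree with one another. Three days of exposure is also likely to delay development and alter tissue proportions, which matters for a gene concentrated in heart and endodermal organs.

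Even a real increase per cell would be ambiguous. Much Cdk9 is stored inactive with 7SK RNA and Hexim, and transcriptional inhibitors, including flavopiridol, release that reserve. When inhibition is sustained but incomplete, as is plausible in larvae surviving to 96 hpf, the freed kinase can be recruited to responsive genes and push them above baseline. Such a rise would itself depend on Cdk9 and its coactivators. Whether gata6 behaves this way is uncertain, but one late measurement cannot separate this from loss of repression.

Genuine restraint remains possible, since Cdk9 can help maintain silencing or sustain expression of a repressor. However, its usual role is positive, and this design offers several ways to obtain a higher reading without reversing that role. The result would therefore be weak grounds for buying corepressor guides.

The coactivator set is the better provisional choice, with moderate confidence. Before paying, treat stage-matched embryos for one to two hours and measure unspliced gata6 RNA against a spike-in added per embryo. If it falls, as expected, order the coactivator guides. Only an early rise in nascent transcript would justify switching to corepressors.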